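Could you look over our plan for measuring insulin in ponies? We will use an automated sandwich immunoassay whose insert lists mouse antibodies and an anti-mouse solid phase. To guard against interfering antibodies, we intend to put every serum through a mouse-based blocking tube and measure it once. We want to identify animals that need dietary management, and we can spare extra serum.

Keep an untreated portion of everything, and arrange a second assay of different design that is validated for horses. With treated readings alone, you could not recognise a high value created by your tube.

That happens in human LH testing. In children whose results conflict with their clinical picture, Scantibodies tubes at least double about one serum in four on the Beckman DxI 800, sometimes by tenfold or more, while Roche Cobas e601 readings barely shift. The blocker's mouse antibodies possibly generate signal with the anti-mouse particles. Pony insulin could be susceptible as well.

Start with 12 to 15 low-insulin sera, including some from unremarkable animals. Hold paired portions for an hour in blocking and plain tubes, then measure. If even one repeatedly doubles with blocker alone, abandon blocked values as corrections.

Take questionable samples to the second assay first. Whenever you block, measure both portions by both methods and compare pony by pony, allowing for routine bias. However the initial check turns out, change no animal's diet on a post-blocking increase that the second assay fails to confirm.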